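On a map of protein interactions, members of a molecular complex are densely linked, while metabolic enzymes are sparsely linked. Disease genes concentrate in particular functions, so against randomly drawn genes they usually look more distinctive than disease alone would make them. Controls must be matched for function.

Notice that drawing at random didn't help. A background trait goes on influencing a measurement until you hold it equal on both sides.

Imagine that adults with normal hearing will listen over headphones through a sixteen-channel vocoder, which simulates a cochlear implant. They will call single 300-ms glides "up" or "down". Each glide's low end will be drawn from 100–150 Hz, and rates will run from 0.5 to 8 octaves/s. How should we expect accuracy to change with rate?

You may expect steady improvement. But just as disease genes bring their functions along, steep glides bring extra height. From a 120 Hz base, our slowest reaches 133 Hz and our fastest about 630. We know from listening experiments that high sounds invite the answer "up", even when a random base makes height uninformative. So I suspect that rises will improve while falls stall or deteriorate, and that the vocoder will be blamed. How much height survives this processing needs checking.

To find out, separate the directions. If height is at work, a higher base should help rises and hurt falls, which pooling would conceal. To measure sensitivity itself, give every glide a matched control, its own reversal over the same frequencies. Play a reference, then both versions in random order, and have listeners choose the odd one out. When you move on to implanted children, expect thresholds around 2.5 octaves/s, permit large lapse rates, and use the modest criterion of d′ = 0.77.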